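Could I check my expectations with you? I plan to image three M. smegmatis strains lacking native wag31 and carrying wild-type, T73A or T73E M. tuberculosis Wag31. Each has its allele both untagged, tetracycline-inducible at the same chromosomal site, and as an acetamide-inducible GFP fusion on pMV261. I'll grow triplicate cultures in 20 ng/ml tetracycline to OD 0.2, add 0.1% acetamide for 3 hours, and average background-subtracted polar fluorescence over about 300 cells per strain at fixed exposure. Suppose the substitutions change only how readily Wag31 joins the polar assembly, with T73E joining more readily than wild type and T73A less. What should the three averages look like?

Polar brightness will depend on how much GFP fusion a cell makes and what fraction ends up at the poles. The vector, promoter and induction are the same, and you're supposing no change in expression or stability, so the supply should match. Plasmid copy number and induction will vary between cells, but 300 cells across triplicate cultures should average out much of that.

Could the untagged protein compete with the fusion and scramble the order? That would matter if a mutant fusion had to compete against wild-type protein. Here both copies carry the same allele, so the substitution shifts them together, and the fusion should make up a similar share of the assembly in each strain. The poles also keep adding Wag31 as cells grow, and three hours is roughly a generation, enough for new fusion to mature and join.

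At fixed exposure, then, readier assembly means brighter poles. The gaps needn't be equal, but T73E should give the highest average, wild type the middle one and T73A the lowest.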